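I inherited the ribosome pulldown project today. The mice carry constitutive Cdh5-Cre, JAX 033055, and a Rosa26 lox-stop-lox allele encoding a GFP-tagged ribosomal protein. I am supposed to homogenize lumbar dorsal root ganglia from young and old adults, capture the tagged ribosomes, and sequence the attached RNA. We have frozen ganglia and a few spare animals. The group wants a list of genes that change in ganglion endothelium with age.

Before homogenizing anything, I must section ganglia from several untreated adults and see whether the neurons carry the tag. I should assume they do. This Cre line recombines in the great majority of dorsal root and nodose neurons, though it leaves sympathetic stellate neurons alone. The promoter probably fires briefly in the embryonic sensory lineage. Because the stop cassette never returns, an adult atlas showing no neuronal Cdh5 cannot reassure me.

I will stain for GFP, NeuN and CD31, then divide GFP-positive neurons by total neurons. Vessels will be my positive control, and littermates without the tagged allele will define background. Support for this pattern comes from a single strain and allele, so ours needs its own look.

If neurons are tagged, their RNA will come down on my beads, and neuronal aging could pass for vascular aging. Enrichment of Pecam1 would not exclude that. I would then move to Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons, confirm endothelial tagging, and watch for macrophage transcripts, since blood lineages also recombine.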